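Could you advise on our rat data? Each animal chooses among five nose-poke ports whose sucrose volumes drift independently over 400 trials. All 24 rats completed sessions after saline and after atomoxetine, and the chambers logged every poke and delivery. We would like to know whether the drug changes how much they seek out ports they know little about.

Model lingering repetition first. Rats can favour ports poked several trials ago, which a last-poke bonus leaves looking like uncertainty avoidance. If atomoxetine weakens that habit, reduced exploration could go unseen.

Start each session with H = 0, and update every port after each poke: H ← H + α(chosen − H), where chosen is 1 or 0. Fit P ∝ exp[β(μ + φU + ρH)], with μ the Kalman-filtered reward. For U, provisionally count distinct other ports visited since that port's last use, and cross-validate against Kalman uncertainty. Estimate hierarchical drug shifts on ρ and α as well as β and φ. The φ shift answers your question.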